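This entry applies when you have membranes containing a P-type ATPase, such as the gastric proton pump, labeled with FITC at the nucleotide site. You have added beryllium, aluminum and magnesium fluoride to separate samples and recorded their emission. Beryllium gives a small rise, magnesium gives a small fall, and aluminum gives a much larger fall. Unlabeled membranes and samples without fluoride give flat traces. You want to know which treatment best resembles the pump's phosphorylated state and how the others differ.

**Likely cause of the large fall.** Aluminum fluoride can quench FITC strongly and nonspecifically. Conformational signals are under a tenth of baseline, so quenching easily swamps them. Your controls cannot detect it, because one lacks the dye and the other lacks the complex. Inhibition does not validate the trace either, since the complex can both inhibit and quench.

**Remedy.**

1. Remove aluminum fluoride from the fluorescence ranking. Examine that state structurally or by radiolabeled antagonist binding.
2. For each run, stir about 7 µg/mL labeled membranes in potassium-free buffer with 1 mM MgCl₂, pH 7.0, at 37 °C. Record a baseline with excitation at 495 nm and emission at 515 nm.
3. Form the true phosphoenzyme, E2P, with 5 mM MgCl₂ and 5 mM phosphate. Expect the gastric pump to brighten by roughly 8%.
4. Give a fresh sample 1 mM BeSO₄ and 4 mM NaF. Expect a similar rise within seconds.
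5. Give another 5 mM MgCl₂ and 10 mM NaF. Expect a comparable fall, and record for at least seven half-times, or about nine minutes.
6. Correct for dilution and drift, then calculate 100 × (plateau − baseline)/baseline. Compare sign and size with E2P.
7. Check that each half-time lies within about twofold of that for inhibition or phosphorylation. Assay activity with p-nitrophenyl phosphate, because FITC blocks ATP binding.
8. Add each complete mixture to free dye and denatured labeled membranes, monitoring pH because acid dims fluorescein. Any response indicates interference. Readmit aluminum fluoride only if it passes at a fully inhibitory concentration. Do not subtract its quenching, since bound and free dye may respond differently.

**Limits.** These expectations come from the gastric enzyme, and the quenching mechanism is unproven. Use step 8 to test other pumps, dyes or aluminum concentrations. None of these traces shows whether the luminal gate is open.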